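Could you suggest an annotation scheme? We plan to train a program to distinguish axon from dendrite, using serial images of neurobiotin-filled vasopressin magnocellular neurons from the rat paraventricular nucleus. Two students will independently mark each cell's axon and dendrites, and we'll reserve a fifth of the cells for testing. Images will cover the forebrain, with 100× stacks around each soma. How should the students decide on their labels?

The phrase "each cell's axon" fixes a number before anyone has looked. Observers who expect one of something stop when they have it, and two observers with that expectation can agree perfectly while making the same omission.

Both students would probably choose the thick lateral fiber and mark any other axons as dendrite. Your program would learn that mistake, and the test set would reward it, giving a good score to a tool that hides projections.

Tell them that these neurons can have several axon-like processes leaving the soma and proximal dendrites, and set no quota. Have them list all origins, verify each through focus, and follow every process to its end before labelling it. At the fornix, stria medullaris or internal capsule, a lost fiber can reappear farther along, so they should keep searching and flag such joins as inferred.

Provide four labels besides dendrite. A main axon arcs past the fornix toward the median eminence. A collateral branches from a main axon. An additional axon-like process arises independently and either runs far at constant diameter or branches extensively into fine beaded strings. Short beaded processes from dendrites are unclassified, since beading alone proves too little. Count the classes separately, and keep the unclassified ones out of the dendrite training examples.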